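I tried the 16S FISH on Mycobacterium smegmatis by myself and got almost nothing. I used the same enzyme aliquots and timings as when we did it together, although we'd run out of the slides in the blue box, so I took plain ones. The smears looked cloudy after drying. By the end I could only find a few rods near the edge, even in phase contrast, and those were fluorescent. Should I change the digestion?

No, keep the digestion as it is for now. It sounds as though the cells washed off the slide. Poorly digested cells would still be visible in phase contrast, and the few you kept were fluorescent, which suggests that the enzymes and hybridization worked. The slides in the blue box were probably coated or charged, and waxy mycobacteria stick poorly to plain glass.

Check the label on the box and borrow or order the same type. Otherwise, clean plain slides with ethanol, cover them with 0.01% poly-L-lysine for 5 to 10 minutes, drain them, and dry them overnight or for an hour at 60°C.

The cloudiness may mean that the smears were too thick or contained dried salts or medium, either of which makes them lift more easily. Wash the fixed cells, resuspend a portion in water just before spotting, and pipette well to break up clumps. Spread 5 to 10 µL per spot, aiming for a barely visible film, and put a fivefold dilution alongside. Dry completely, for about 20 minutes at 37 to 46°C, then dehydrate in 50%, 80% and 96% ethanol for three minutes each. Add solutions gently and wash by dipping, without squirting the smear.

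Next time, run a coated and a plain slide from the same suspension. Circle the spots on the underside with a scribe and check them in phase contrast after drying, after digestion and after the final wash. If rods are scarce from the start, you are probably losing them during centrifugation, as mycobacterial pellets can be loose. If they vanish only from the plain slide, you have your answer. If both lose cells, add a thin layer of 0.1% low-melting agarose over the dried smear. I would only shorten the digestion if you see ghosts or fragments after that step.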